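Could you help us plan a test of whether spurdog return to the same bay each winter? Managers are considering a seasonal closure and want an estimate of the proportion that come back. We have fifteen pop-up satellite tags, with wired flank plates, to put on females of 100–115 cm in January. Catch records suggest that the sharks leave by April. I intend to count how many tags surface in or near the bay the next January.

Your estimate needs tags that are still attached next winter, so pass the front wire through the cartilage where the first dorsal spine starts, moving the plates forward accordingly. Wires behind it, in muscle alone, can creep out by July or August, before any winter return. Locate the cartilage in a carcass of matching size, confirming a path that misses both hard spine and backbone. Support for this placement is modest, so check early floaters for attached plates, which suggest pull-through. Score those sharks as unknown, never as failing to return.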